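Can an experiment be decided before it starts? Certain mice learn to fear a tone more readily after watching others receive shocks with it. Yet observers housed alone from the day before watching freeze less during their own training than those kept with cagemates.

Protein-producing yeast also brings its past along. Held longer in slow continuous culture before a shift to near-zero growth, it can need more sugar and survive less well. Neither effect is explained, but both show preparation reaching into a standardised test.

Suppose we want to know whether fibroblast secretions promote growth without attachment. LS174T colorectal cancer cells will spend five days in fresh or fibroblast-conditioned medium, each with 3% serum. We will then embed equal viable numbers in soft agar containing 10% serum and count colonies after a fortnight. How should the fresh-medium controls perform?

Here too a uniform test follows a waiting period whose effects may linger. The five days correspond to the solitary cage or the yeast's long hold. Expect few colonies or none, and therefore a flattering background for anything the secretions do.

The size of this effect is a particular observation about LS174T, with no known mechanism: five days in 3% serum nearly abolishes colony formation, and 10% in the agar does not rescue it. Keep the matched control, and add untreated cells grown in 10% from seeding. If conditioned cells beat only the low-serum control, the secretions may merely preserve an existing ability.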